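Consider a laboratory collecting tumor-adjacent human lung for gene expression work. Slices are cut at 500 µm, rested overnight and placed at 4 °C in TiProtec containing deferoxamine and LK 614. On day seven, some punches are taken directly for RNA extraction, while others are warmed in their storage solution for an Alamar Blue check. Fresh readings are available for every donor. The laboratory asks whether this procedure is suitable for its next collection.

Iron chelators become a concern when lung slices are kept cold for three to four weeks and rewarmed in the same solution. They can then lower metabolic activity roughly two- to fivefold without a matching change in live/dead staining, and are best left out. Here, storage ends on day seven. Through the first two weeks, metabolism is preserved similarly with or without them, so the laboratory should keep its procedure. Within this period, chelators may also hold gene expression closer to that of fresh tissue, although support is limited and applies to samples taken before rewarming.

Add 100 µM deferoxamine and 20 µM LK 614 freshly to TiProtec containing 1% penicillin/streptomycin. Allow 500 µL per 4 mm punch, and leave the solution unchanged. Collect the RNA samples as planned. Warm the remaining punches for three hours at 37 °C, then incubate three per donor with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. Report their signal as a percentage of that donor's fresh signal, subtracting the blank from both.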